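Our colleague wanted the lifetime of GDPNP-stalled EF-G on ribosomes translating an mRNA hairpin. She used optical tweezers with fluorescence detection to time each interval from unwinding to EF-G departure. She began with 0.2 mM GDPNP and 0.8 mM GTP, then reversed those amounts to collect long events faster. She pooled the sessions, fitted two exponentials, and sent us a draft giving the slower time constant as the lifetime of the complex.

The pooled constant probably blends lifetimes that differ severalfold. Kinetic evidence suggests that EF-G escapes by trading GDPNP for GTP without leaving, so extra analog prolongs each stall through rebinding. She should separate the sessions and add a 1:1 mixture and a GTP-only control, keeping total nucleotide at 1 mM. Each condition needs its own fitted slow fraction and bleaching-corrected slow lifetime. If only the fraction grows with analog, one intrinsic lifetime is defensible. If the lifetime also grows, exchange is supported, and the draft should give each value beside its ratio.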